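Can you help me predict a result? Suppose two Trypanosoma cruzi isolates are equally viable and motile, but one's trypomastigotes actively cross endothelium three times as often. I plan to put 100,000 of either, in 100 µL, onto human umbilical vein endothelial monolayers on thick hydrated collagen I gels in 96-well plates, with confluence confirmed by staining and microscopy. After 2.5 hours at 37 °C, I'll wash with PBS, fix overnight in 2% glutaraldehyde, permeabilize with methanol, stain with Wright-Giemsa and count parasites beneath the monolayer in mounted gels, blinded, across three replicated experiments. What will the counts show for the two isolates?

You should count roughly three times as many parasites beneath the monolayer for the more actively crossing isolate, with some scatter between experiments.

Both isolates start with the same number of equally viable, motile parasites and get the same time, so the counts should follow their crossing rates. At 2.5 hours there has been no time for intracellular replication and release, which take days.

Passive entry could shrink the ratio by adding a similar background to both counts, but it would have to be a sizeable fraction of the weaker isolate's crossing to matter. That is unlikely here. You have confirmed confluence, so there is little bare gel, and cells this small settle slowly and do not simply sink into a collagen meshwork. Washing removes loose parasites from the surface, and focusing through the gel distinguishes those below the endothelium from those attached on top.

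The absolute numbers will depend on your isolates and endothelial preparation, but the approximately 3:1 ratio should recur across the three experiments and reflect the difference in active migration.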